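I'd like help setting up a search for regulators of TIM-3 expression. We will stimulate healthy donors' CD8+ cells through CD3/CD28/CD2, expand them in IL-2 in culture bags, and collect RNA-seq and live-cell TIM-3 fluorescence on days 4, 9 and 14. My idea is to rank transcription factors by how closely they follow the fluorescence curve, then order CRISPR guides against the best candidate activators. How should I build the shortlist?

Establish the TIM-3 curve first, or your ranking could come out backwards. In these cultures, surface staining falls over that interval while 18S-normalized mRNA and actin-normalized protein rise, and late cells keep proportionally more TIM-3 inside.

Split each harvest between surface staining and an immunoblot of equal cell numbers. Quantify the total per cell as well as per actin, so that normalization cannot pass for a gain. Rank candidate expression regulators against TIM-3's own transcript and total protein per cell, and keep factors that follow surface display on a separate list.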